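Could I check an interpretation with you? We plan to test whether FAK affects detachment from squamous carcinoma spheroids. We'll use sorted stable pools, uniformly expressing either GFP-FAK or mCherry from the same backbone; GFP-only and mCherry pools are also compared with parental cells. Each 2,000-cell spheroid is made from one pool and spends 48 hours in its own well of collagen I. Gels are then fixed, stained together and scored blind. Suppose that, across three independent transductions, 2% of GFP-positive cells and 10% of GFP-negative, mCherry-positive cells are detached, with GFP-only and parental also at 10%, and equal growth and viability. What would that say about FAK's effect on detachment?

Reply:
The first thing to consider is whether colour could misreport which cells detached. In a mixed spheroid, cells that lost or degraded GFP-FAK on leaving could be counted as negative, producing your result artificially. Your spheroids each come from one sorted, uniformly expressing pool and sit in separate wells, however, and the comparison cells carry their own positive marker. A dim GFP-FAK cell cannot become an mCherry cell, and staining together with blind scoring leaves little room for unequal handling.

Next, the gap could reflect mCherry raising detachment, or GFP and transduction lowering it. Your controls answer that directly, since mCherry, GFP-only and parental cells all sit at 10%. Only the construct containing FAK shifts the number. An unlucky integration site or an odd founder population is similarly implausible when pools from three independent transductions agree.

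Cell number could also distort a percentage, for example if GFP-FAK cells multiplied faster in the core or died after leaving it. With the same starting size and equal growth and viability, there is no sign of either, and a fivefold difference within 48 hours would need a substantial imbalance.

The direction may give you pause, because FAK is usually associated with invasion. But leaving a spheroid depends on the balance between cell junctions, matrix adhesion and contractility, and extra FAK can plausibly shift that balance towards staying connected, through either its kinase or its scaffolding role. Cells can also invade as attached strands, so fewer detached cells need not mean less motility. An unexpected sign is no reason to discount a well-controlled comparison.

I would read it as you are probably inclined to, and with good confidence: expressing additional FAK, as GFP-FAK, reduces detachment from these squamous carcinoma spheroids in collagen I about fivefold at 48 hours, from 10% to 2%. That is a statement about raising FAK in this model, and your design supports it as it stands. Go ahead with the experiment as planned.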